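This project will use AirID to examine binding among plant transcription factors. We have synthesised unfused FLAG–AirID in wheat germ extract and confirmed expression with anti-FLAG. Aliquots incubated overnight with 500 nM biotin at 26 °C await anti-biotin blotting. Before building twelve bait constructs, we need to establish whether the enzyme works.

The primary endpoint will be biotinylation of a separate protein. The stored aliquots cannot decide the question because active unfused AirID, unlike BioID and TurboID, is expected to show no band at its own size. That expectation rests on limited blot evidence, so any trace signal will be noted.

We will incubate AirID with biotin, ATP and an AviTag substrate of about 70 kDa. A substrate band above the no-enzyme control will establish catalysis only.

To establish proximity labelling, we will mix AirID–p53 with MDM2 for one hour at 26 °C, add 500 nM biotin and incubate for three hours. Controls will comprise unfused AirID, a non-interacting protein, a binding mutant and a no-template reaction. Success requires clear MDM2 labelling with controls near background, and we will adjust the time accordingly. The fusion may also be labelled, but that band will not be scored.

Labelling of the acceptor alone will prompt checks of binding, orientation and lysine accessibility. Failure with both targets will prompt checks of enzyme, biotin and ATP.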